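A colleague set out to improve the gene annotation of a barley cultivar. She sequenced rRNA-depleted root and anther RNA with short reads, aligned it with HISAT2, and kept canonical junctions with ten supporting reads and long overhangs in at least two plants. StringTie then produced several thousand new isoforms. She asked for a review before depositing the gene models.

One step is missing. Barley is rich in repeats, and HISAT2 can fabricate an intron by dividing an unspliced read between two nearby copies. These errors can be canonical, well anchored and reproducible, so her filters cannot exclude them. She should run EASTR on each alignment file and any guide annotation to flag junctions by flank similarity and genomic copy number, remove the supporting alignments, and reassemble. In plants, expect to lose a few percent of unannotated introns. Flags mark only probable artifacts, so she should inspect losses among tandemly duplicated genes.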